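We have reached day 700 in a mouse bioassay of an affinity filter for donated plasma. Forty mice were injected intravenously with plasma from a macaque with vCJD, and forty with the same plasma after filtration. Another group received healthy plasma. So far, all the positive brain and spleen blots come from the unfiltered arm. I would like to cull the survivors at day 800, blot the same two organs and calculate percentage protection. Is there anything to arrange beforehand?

Arrange prion protein immunohistochemistry on fixed cervical, thoracic and lumbar cord from every mouse, including controls. After intravenous plasma, even healthy-looking old mice can have deposits detectable only this way. Also record limb and tail weakness now, because sick mice can harbour transmissible disease without detectable abnormal protein. Your blots would credit both outcomes to the filter.

Calculate protection as 1 − (filtered attack rate ÷ unfiltered attack rate), first counting blot positives, then adding mice with specific deposits, then adding those with unexplained signs or lesions. Falling protection suggests atypical disease is getting through.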